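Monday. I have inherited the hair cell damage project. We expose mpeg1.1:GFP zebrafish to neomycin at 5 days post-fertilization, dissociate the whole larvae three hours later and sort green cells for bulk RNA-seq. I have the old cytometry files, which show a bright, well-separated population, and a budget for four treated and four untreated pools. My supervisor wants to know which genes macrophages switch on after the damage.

Metaphocytes, dendritic-like cells, NK-like cells and neutrophils all transcribe *mpeg1.1*, even this early. That bright population is therefore a mixture, however carefully I exclude autofluorescence. Convincing neuromast movies would not help, since I am sorting entire animals.

I need another identifier, so I will cross in red *mfap4* and, if possible, a third color to reject neutrophils. I will dissociate on ice in cold trypsin, with 1 µM actinomycin D through the washes, and gate live double-positive singlets against nontransgenic, single-color and fluorescence-minus-one controls.

Will that work in our fish? I cannot assume so. By qPCR, *cldnh*, *flt3*, *eomesa*, *lyz* and *rbp4* should be lower in double-positives than in GFP-only or total green cells. Dendritic-like *flt3* worries me most, because those cells might also be red. In situ hybridization will let me count leftovers and find discarded macrophages before fixing the gates. I will recheck markers in the libraries.

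Failing that, I will sequence single cells and sum macrophage counts for each pool.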